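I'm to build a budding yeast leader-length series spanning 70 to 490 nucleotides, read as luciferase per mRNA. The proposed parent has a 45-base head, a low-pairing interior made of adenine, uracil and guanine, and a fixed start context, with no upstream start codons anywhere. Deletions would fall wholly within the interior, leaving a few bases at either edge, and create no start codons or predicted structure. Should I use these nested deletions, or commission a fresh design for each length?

Nested pieces of an optimised sequence make me wonder what is being counted along with length, since any pattern the optimiser likes gets more numerous as the piece grows. In yeast leaders, selection against pairing can enrich cytosine-rich motifs, and their accumulation probably steepens the apparent length penalty.

For that to happen, the added sequence must bring cytosines. This interior has none. Deleting within it can't create any at a junction, so the count of those motifs is identical at every length. The head stays put as well, giving ribosomes the same place to load.

Commissioning every length afresh would therefore remove no such motifs and cost more. I'll make the nested deletions from the one parent.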